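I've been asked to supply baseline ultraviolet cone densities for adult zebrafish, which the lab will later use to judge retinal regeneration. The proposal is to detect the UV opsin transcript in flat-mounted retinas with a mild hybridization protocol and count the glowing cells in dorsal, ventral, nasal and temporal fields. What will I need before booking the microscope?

A baseline that's too low could make incomplete recovery look complete. I know that hybridized wholemounts generally give lower cone densities than morphological counts in the anemonefish Amphiprion akindynos. Whether zebrafish or a mild protocol would do the same is an open question, so I'll test ours.

The UV cones are the short single cones, which I can recognize without a probe. For several fish, I'll process one eye and simply fix the other. In the processed eye, I'll count short singles under transmitted light and labelled cells under fluorescence in identical fields, covering weak and strong staining. Then I'll count corresponding places in the other eye, adjusting for any shrinkage.

Fewer visible cones in the processed eye would suggest cell loss, and the baseline would come from the unhybridized eyes. A full mosaic with too few fluorescent cells would suggest a detection failure, calling for better labelling or brightfield counts.

I'll book time for both eyes, and accept the probe counts as our baseline only if all three counts match.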